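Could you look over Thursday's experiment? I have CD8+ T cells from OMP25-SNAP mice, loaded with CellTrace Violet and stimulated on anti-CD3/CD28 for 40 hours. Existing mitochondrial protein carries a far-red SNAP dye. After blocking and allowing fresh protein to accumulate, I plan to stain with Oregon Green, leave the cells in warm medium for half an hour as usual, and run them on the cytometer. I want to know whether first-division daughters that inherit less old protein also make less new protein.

Drop the half hour in warm medium before your synthesis reading. Nearly all activated CD8+ T cells take up the green label, but some lose it through autophagy over roughly 30 minutes to two hours at 37°C. Lysosomes degrade the protein, and their acidity can quench the dye. Daughters with little old label lose green fastest, so your schedule could make them look like poor producers even if synthesis were equal.

1. Label with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. Include tag-negative cells and tagged cells blocked just before staining.
2. Promptly wash two or three times in cold buffer, with five-minute spins at 4°C.
3. Put one aliquot on ice and acquire it immediately. Keep any essential antibody staining short and cold.
4. Straight after labeling and washing, return the other aliquots to 37°C with 20 nM bafilomycin A or vehicle. Acquire at 30, 60 and 120 minutes.
5. Gate first-division cells, then split them by far-red intensity. In each gate, S(t) is the green median minus the time-matched tag-negative median.
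6. Compare S(0) for synthesis and S(t)/S(0) for retention.

At time zero, tagged cells must clearly exceed both controls. Otherwise, add washes or lower the dye concentration. If only a warm rest clears the background, use the shortest that works and confirm that both groups of daughters retain label similarly. The cold handling and subtraction are reasoned precautions that have not been optimized, so these checks matter.

A dim population that emerges during the chase and shrinks with bafilomycin indicates clearance, although rescue may be partial. Two hours with 1 µM CCCP gives you a positive control for loss. Answer your question from S(0), bearing in mind that even this reading includes turnover before the wash.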